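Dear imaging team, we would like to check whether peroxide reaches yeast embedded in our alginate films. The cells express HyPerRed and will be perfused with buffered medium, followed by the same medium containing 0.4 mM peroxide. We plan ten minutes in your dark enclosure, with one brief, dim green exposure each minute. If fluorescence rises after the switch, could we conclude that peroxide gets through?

With any live reporter, we ask whether the treatment could change the signal independently of the quantity being measured. For HyPerRed, that happens when the stimulus is minutes of continuous blue light. Bleaching accumulates until traces fall despite rising peroxide, and the response has to be recovered by dividing by the insensitive C199S variant.

That requires a substantial light dose, however. Your stimulus is chemical, and your cells will see only about ten faint flashes. Under such minimal illumination, added peroxide brightens the sensor in the ordinary way, and any slight bleaching could not create an increase.

So yes, a rise following the switch would support peroxide reaching the cells. Go ahead as planned, divide each cell's fluorescence by its value before the switch, and report the relative increase.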